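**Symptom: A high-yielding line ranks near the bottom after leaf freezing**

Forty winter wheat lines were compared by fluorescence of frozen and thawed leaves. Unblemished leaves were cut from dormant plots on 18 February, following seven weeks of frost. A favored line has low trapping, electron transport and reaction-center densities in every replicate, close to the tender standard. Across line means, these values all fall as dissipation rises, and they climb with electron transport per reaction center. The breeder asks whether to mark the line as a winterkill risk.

**Likely cause:** The line has low freezing tolerance.

**What to rule out:** Rankings of this kind can mislead when leaves come from freshly hardened plants that have met little natural frost. Such a run may give itself away through positive or mixed correlations between the ranking indicators and dissipation, DIo/CS = Fo − TRo/CS. The remedy in that case is a later collection.

These leaves, however, were cut after seven weeks of frost and before spring growth, which is the right window. The correlations with dissipation are all negative, as they should be. The positive relationship with electron transport per reaction center also gives no warning of excessive field injury.

**Action:** Accept the run without resampling. Order the line means on TRo/CS, ETo/CS, RC/CSo and RC/CSm, reading higher values as hardier, and mark the favored line as a risk. Its yield is no reason to doubt the measurement. If dropping it would be a major decision, include it in the whole-plant freezing and regrowth test normally used for important selections.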